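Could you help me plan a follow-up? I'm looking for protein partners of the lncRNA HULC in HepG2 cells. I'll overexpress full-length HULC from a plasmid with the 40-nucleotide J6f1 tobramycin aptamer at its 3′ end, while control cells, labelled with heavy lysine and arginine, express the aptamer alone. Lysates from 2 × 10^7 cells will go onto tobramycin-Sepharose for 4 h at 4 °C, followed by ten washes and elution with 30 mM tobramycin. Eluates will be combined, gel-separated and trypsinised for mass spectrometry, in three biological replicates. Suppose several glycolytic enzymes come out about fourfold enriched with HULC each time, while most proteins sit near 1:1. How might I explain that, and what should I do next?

A reproducible fourfold ratio against a 1:1 background needs an explanation specific to those enzymes, so I would consider what else differs between your channels.

The aptamer could change HULC's folding or location. However, 40 nucleotides at the end of a roughly 500-nucleotide RNA will probably leave most local structure intact, and aptamer-binding proteins should appear in both channels. Lost partners are likelier than a whole set of invented ones.

The heavy label is in your control, so incomplete labelling would mimic enrichment. But a fourfold ratio would require about 60% of the control protein to remain light, which would shift the background too. Provided both cultures use the same dialysed serum, labelling is an unlikely explanation.

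The resin also retains some abundant proteins nonspecifically, so if HULC raised enzyme expression, more would carry through. That would need a roughly fourfold rise in already abundant proteins, which is unlikely and easily checked in your inputs.

I would read the result as association of these enzymes with HULC, directly or through a shared complex, perhaps as a scaffold regulating glycolysis. Next, immunoprecipitate the leading enzymes from UV-crosslinked, untransfected cells and measure endogenous HULC by RT-qPCR. Then test purified enzymes against untagged HULC and its fragments, including a length-matched unrelated RNA, since several glycolytic enzymes bind RNA broadly. If binding is selective, measure enzyme activity and lactate production after HULC knockdown, and compare rescue by intact and binding-deficient HULC.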